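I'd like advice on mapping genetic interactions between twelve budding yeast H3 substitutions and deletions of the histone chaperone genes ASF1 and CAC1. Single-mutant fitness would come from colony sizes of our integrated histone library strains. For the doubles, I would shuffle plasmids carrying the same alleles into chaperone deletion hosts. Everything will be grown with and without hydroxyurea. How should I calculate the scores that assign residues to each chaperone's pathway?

The score is double-mutant fitness minus the product of the two single-mutant fitnesses, each relative to wild type. What matters most is which strains supply those numbers. Some histone library alleles lose drug sensitivity when moved onto plasmids in another host, and others become sicker even on rich medium. Your design would count either change as a chaperone interaction. Putting everything on plasmids would make the comparison consistent, but it remains an open question whether plasmid or library strains better report a substitution's effect.

Rebuild the singles first. In a verified haploid with a marker in place of HHT2-HHF2, integrate differently marked mutant and wild-type cassettes in parallel. Check the marker exchange and the flanks by PCR, then introduce the HHT1-HHF1 deletion by crossing. Measure several independent, sequence-verified integrants against the wild-type construct, and make sure any defect is inherited with the allele.

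Next, cross these to chaperone deletions in the same background, also lacking HHT1-HHF1. Calculate every score from the wild-type, single-mutant and double-mutant segregants of those crosses.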